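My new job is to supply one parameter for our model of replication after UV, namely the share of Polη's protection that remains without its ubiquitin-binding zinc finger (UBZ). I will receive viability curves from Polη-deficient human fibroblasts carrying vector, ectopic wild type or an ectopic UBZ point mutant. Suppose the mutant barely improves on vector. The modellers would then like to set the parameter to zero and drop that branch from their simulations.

At a given dose I can calculate rescue as (construct survival − vector survival) / (wild-type survival − vector survival). But that number belongs to a construct. In this system, a UBZ point mutant can be scarce on chromatin and protect far less than a nuclear-targeted protein missing the whole domain. Entering zero could erase substantial rescue from every simulation.

So I need the same ratio for residues 1–511 with a C-terminal nuclear localization signal, tested alongside the point mutant with expression and targeting matched. I'll also request chromatin fractionation after UV, and a full-length PIP2 mutant, since that PCNA-binding motif goes with the tail.

Could I simply use the truncation's number? No, because it has its own defects, including weaker promotion of PCNA ubiquitination. It might also escape a requirement that the intact protein really has.

If both ratios are near zero and the truncation is catalytically active, I'll enter a provisional low value. If they disagree, I'll mark the parameter as construct-dependent, request a domain-only deletion, and have the model run with each value, keeping the branch.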